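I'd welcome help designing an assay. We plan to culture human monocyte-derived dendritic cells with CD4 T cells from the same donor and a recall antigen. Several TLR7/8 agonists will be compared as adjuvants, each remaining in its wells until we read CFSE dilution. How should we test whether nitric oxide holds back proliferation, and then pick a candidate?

Many would worry first about alloreactive background, but your cells share a donor.

I would look instead at using one final number to judge one mechanism. If something else can produce that number, the mechanism can be lost with no visible consequence. Neurologically impaired mice can cling beneath a wire lid as long as normal animals, probably by hooking on with feet and tail, and the stopwatch misses their deficit.

Your stopwatch is CFSE. In mouse GM-CSF dendritic cell cultures, TLR7 and TLR9 agonists suppress through prostaglandin E2 as well as nitric oxide, so inhibiting nitric oxide synthase barely restores division. You might likewise dismiss a real suppressor, or call an agonist inert. For human cells this is only a suspicion, particularly as they may make little nitric oxide.

Split every condition at setup into solvent, L-NMMA, the cyclooxygenase inhibitor indomethacin, and both. Start at 40 μM L-NMMA and 10 μM indomethacin, titrating against residual nitrite and prostaglandin E2 if rescue is incomplete. Overlapping suppression should appear as much better recovery with the pair. Give each arm its own antigen-only baseline.

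Don't simply pick the winner under double inhibition. The little mouse evidence available favours the agonist with less suppression and lower mediator levels when uninhibited, so shortlist with both results in view.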